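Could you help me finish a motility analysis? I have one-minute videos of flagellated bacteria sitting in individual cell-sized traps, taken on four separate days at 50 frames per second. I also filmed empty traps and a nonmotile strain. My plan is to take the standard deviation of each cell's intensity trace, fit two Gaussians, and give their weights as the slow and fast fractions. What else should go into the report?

First find out whether your cells stay at one level. A bacterium in a tight trap can move vigorously, slow down for a long stretch, and recover. Your fit would count many such cells as slow, on all four days alike. The size of that bias is poorly established, so measure it.

Recalculate the standard deviation in a moving 5-second window and divide by the empty-trap value. Plot this for single cells. If nothing switches, keep your plan.

Otherwise, combine the windows with each cell contributing equally. Provided two modes appear, fit your Gaussians there and draw the dividing line where their weighted densities meet. Label cells persistently slow if over 90% of their windows lie below it, persistently fast if under 10% do, and switching otherwise. Try other cutoffs too, as these are only starting guesses. Keep cells resembling your nonmotile strain, and state their number.

Give the three fractions and, separately, the average time spent slow. Compare the persistently slow fraction with your original weight. Finally, repeat using 20, 40, and 60 seconds. If that fraction is still shrinking, you have an upper bound and need longer videos.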